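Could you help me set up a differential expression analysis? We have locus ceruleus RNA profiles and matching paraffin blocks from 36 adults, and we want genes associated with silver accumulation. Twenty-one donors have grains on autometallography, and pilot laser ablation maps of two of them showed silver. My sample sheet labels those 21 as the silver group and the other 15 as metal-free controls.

Rebuild those labels before fitting anything. Perhaps half or more of your controls contain metal, most often silver, because even this sensitive stain overlooks forms other than reactive inorganic deposits. That estimate is tentative, so check by ablating adjacent sections from all 36 and scoring them blind. Model expression against mapped silver, keeping staining as a separate variable because it catches traces below the mapping limit. Your grains could also be mercury or bismuth. Call them silver only if potassium cyanide pretreatment of a neighbouring section, with proper cyanide safeguards, prevents their development.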